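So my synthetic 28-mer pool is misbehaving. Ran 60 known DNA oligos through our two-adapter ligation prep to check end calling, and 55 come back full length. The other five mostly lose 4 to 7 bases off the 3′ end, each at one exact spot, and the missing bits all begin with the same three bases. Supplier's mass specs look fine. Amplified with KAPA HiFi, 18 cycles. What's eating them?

Probably PCR mispriming, if those three bases match the start of your 3′ adapter. KAPA HiFi can amplify molecules that missed 3′ ligation by extending a primer annealed to that short match. The oligo's tail is replaced by adapter sequence, which trimming then removes.

Compare the missing bits with the start of your 3′ adapter, then search the untrimmed FASTQ for the first 18 bases of each affected oligo and see what follows.

1. If the adapter follows the shortened insert directly, starting at the shared bases, mispriming fits. Confirm by prepping one affected oligo and one good one without the 3′ adapter: only the affected one should amplify well. Standard Taq may avoid this, but test any replacement the same way. Also try raising the annealing temperature and reducing cycling. With plentiful synthetic input, 8 to 10 cycles is usually enough.

2. If all 28 bases are there, followed by adapter, the loss is computational. Cutadapt accepts a three-base terminal match by default. Look for permissive mismatch settings or a second trimming pass, including one during demultiplexing. Trim once with the full adapter sequence, a minimum overlap of about 10 and an error rate of 0.1 or less, provided your reads extend that far into the adapter. If the trimmed reads are intact, check for soft clipping and reference errors, and align end to end.

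3. If neither explains it, ligation may be favouring minor short species because the full-length oligos fold and hide their 3′ ends. Mass spectra can miss such traces, and low read counts for these five would support this. Heat denature and snap chill before ligation, then ligate one affected oligo and one good one separately and compare them on a denaturing gel. PAGE-purified replacements are the fallback.

I wouldn't reorder anything before seeing the raw reads. If it is mispriming, check real samples for that triplet in the reference immediately past the 3′ end, especially in short reads. If it is enriched, discard matching reads at all lengths, since their true ends are unknown, and exclude matching background sites too. If trimming alone is responsible, reprocess any real samples run with those settings, since they will contain the same false ends.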